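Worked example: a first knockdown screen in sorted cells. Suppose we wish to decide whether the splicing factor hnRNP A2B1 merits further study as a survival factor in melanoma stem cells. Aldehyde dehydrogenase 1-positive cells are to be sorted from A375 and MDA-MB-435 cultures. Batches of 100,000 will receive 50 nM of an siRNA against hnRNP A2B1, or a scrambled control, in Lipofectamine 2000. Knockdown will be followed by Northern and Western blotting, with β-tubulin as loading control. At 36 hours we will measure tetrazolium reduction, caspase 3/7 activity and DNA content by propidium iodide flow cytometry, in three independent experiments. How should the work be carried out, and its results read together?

We first set the sorting gate using a sample treated with the aldehyde dehydrogenase inhibitor DEAB. After recovery, each sorted population is divided between the two siRNAs, with equal cell numbers and lipid doses, so that both share the stress of sorting and transfection. The blots should confirm loss of RNA and protein by 36 hours, since a negative result means little if the protein persists. Floating cells are collected along with attached cells for flow cytometry. Each readout is compared with its own scrambled control, treating the three experiments as the replicates and analysing the lines separately.

The assays answer complementary questions. Lower tetrazolium reduction can reflect death, slower division or reduced metabolism. Higher caspase 3/7 activity together with a larger sub-G1 fraction identifies apoptosis, whereas accumulation in G1 or G2/M without those changes suggests arrest.

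A single siRNA could kill cells through an unintended target. That would matter for a final claim about function, but here we are only choosing whether to continue, and a second sequence or rescue construct belongs naturally in the next stage.

If confirmed knockdown reproducibly lowers tetrazolium reduction and raises both caspase activity and the sub-G1 fraction in both lines, hnRNP A2B1 merits further study as a survival factor in these cells. Arrest alone points to a role in proliferation, and no change despite good knockdown gives no support for a survival role over this interval.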